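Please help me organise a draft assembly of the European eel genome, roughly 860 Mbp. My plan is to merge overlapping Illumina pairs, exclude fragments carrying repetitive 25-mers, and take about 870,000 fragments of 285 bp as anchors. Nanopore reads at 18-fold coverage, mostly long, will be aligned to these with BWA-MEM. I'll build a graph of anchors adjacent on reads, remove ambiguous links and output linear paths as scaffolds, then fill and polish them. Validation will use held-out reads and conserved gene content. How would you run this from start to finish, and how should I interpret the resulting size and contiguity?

Anchor length affects how well noisy reads align, but 285 bp is ample. Using 270 bp instead would change it by only 5%, with little effect on scaffolds governed by read length and repeats.

Your anchors average roughly one per kilobase, so long reads should link several. Set aside validation reads, merge and filter the pairs, remove redundant anchors, and align with BWA-MEM's ont2d preset. Keep consistently oriented links supported by multiple reads, extract paths, fill with nanopore consensus, and polish with Illumina data.

Expect a size near or somewhat below 860 Mbp. A shortfall suggests collapsed repeats, while an excess suggests separated haplotypes. A high N50 reflects real contiguity when held-out reads span the joins and conserved genes are complete and single-copy.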